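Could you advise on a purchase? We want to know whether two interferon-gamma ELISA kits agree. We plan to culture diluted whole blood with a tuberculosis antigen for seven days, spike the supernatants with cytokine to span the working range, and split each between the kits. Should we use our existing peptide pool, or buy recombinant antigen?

Your antigen will sit for days among enzymes, which can wear away a susceptible ingredient. A truncated protein can likewise decay in cell extract during a binding assay, and so pass for a weak binder.

Peptides can give poor responses in week-long whole blood, probably because proteases destroy them. Reports conflict, and anyone measuring donors' recognition should check against protein. But for the loss to mislead you, your conclusion would have to depend on how strongly the cells responded. Both kits receive the same supernatant, and spiking supplies the range even if the cells make nothing.

Use the pool you have, and include a few unspiked mitogen supernatants, since kits can read native cytokine differently from a recombinant spike. Split each spiked sample, run both kits in duplicate on the same day, and plot the difference between their readings against the mean.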